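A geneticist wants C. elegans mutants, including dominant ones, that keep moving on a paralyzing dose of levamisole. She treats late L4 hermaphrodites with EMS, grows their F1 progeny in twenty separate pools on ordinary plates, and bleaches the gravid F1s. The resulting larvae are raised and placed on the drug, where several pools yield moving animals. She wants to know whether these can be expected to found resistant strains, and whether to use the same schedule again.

Start with an EMS lesion, which becomes a mutation after a variable number of divisions. Late treatment can therefore produce F1s with mutant body cells and a normal germline. It follows that selecting on F1 phenotype calls for earlier treatment, at about L2.

Here, the first animals to meet the drug are F2s. Their mutations arrived through F1 gametes, so they are present throughout the body and germline, whether dominant or recessive. She should keep treating L4s, single the movers, retest their progeny as usual, and count one independent line per pool.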